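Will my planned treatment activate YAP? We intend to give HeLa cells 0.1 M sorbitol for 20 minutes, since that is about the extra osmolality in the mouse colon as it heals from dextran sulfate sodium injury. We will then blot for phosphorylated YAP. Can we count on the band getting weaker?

Expect a weaker band, but confirm it, because results differ between labs. That treatment lowers YAP phosphorylation in HeLa cells through the kinase OXSR1. Raising the dose is no safe way to strengthen the effect, as 0.4 M increases phosphorylation in HEK293T cells.

Run 0, 0.1, 0.2 and 0.4 M for 20 minutes with density and serum held constant, and divide phospho-S127 by total YAP. Keep 0.1 M as your colon condition, and call YAP activated only if CTGF or CYR61 transcripts rise.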